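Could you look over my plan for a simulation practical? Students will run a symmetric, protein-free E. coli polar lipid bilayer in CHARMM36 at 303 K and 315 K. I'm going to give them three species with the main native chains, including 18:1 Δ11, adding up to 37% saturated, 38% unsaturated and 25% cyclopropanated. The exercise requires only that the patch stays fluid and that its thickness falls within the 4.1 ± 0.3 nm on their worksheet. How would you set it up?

Build the bilayer with the three native lipids you have chosen. At that saturated fraction and those temperatures, it should be fluid and suit the worksheet.

Trimming this extract to its main chains matters when someone needs a close match to the full mixture's area, thickness or tail order, above all near 277 K. The trimmed bilayer can be slightly too ordered and around 0.05 nm thicker. Findings vary from lab to lab, so people who need that precision check against the full mixture. Your exercise allows 0.3 nm either way, about six times that shift, and the extra order should not produce a gel. You therefore need neither comparison runs nor different chains.

Give both leaflets the same composition, add water and neutralizing ions, and minimize. Equilibrate at each temperature with the standard CHARMM36 settings and semi-isotropic pressure coupling. Have the students discard the initial stretch while the area settles, then average the thickness as the worksheet defines it. Go ahead and prepare the class files with your present composition.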